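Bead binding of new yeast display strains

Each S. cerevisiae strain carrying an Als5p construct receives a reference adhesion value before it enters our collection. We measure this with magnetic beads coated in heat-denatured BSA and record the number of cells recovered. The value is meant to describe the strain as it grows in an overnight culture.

1. Grow the strain in synthetic medium containing 50 mM MOPS, pH 5.5 (MES buffers better here). This makes a buffer change unnecessary.
2. **Never pellet, wash or vortex reference cells.** Force activates Als5p, and one spin with gentle resuspension can inflate binding by around seventy percent.
3. Check density on a throwaway sample, swirl lightly, and dispense 1 mL slowly to limit shear.
4. Shake with one bead per ten cells at 170 rpm for exactly ten minutes. Longer shaking risks activation.
5. Capture the beads, rinse once gently, and release cells in 1 M NaOH for twenty minutes. Read bead-free OD600 against a calibration to count bound and aggregated cells.
6. Run a portion spun and resuspended in the same medium alongside, using triplicates from two cultures. Record spun/unspun binding, because the artifact's size is not established across strains. Enter the unspun value in the catalog.
7. Rehearse any unavoidable buffer exchange using the culture's own medium, which isolates handling from chemistry. Approve it only if binding matches unspun cells within your required precision.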